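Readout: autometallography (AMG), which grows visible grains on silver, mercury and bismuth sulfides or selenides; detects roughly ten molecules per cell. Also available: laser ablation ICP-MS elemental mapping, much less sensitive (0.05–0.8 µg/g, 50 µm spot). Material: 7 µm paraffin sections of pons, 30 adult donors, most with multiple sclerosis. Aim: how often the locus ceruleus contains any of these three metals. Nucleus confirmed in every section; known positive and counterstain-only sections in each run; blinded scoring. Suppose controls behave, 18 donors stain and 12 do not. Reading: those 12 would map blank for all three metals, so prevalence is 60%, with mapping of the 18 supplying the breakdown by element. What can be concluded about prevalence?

Your controls cover several ways of getting a false result. Confirming the nucleus excludes sections that missed it, the known positive excludes a failed run, and counterstain-only sections with blinded scoring guard against mistaking neuromelanin for grains. I would accept the 18 as AMG-positive.

The harder step is assuming that the other 12 would map blank because mapping is less sensitive. A 50 µm spot through a 7 µm section contains roughly 14 ng of tissue. At 0.05–0.8 µg/g, detection needs about 0.7–11 fg of metal, or millions to tens of millions of atoms. Against ten molecules per cell, AMG seems to win by five or more orders of magnitude.

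However, that advantage applies only to metal in the sulfide or selenide deposits that seed grain growth. Mapping atomizes the tissue and counts the element whatever its chemical form. Methylmercury, or silver or bismuth bound to proteins or pigment without forming those deposits, could be abundant enough to map and still produce no grains. This matters in the locus ceruleus, where neuromelanin binds metals. Nothing you have described establishes that every donor carrying metal has some in the stainable form, and your positive control shows only that this form stains when present. Some of the 12 could therefore map positive.

The mismatch also runs the other way. A few stained neurons may hold far too little metal to register in a 50 µm spot, so some of the 18 could map blank. That would not overturn their staining, but it would leave the element unidentified and your breakdown incomplete.

What you could conclude is that 60% of these donors have AMG-detectable deposits, with a 95% interval of roughly 41–77%. For the presence of any of the three metals, 18 of 30 is a minimum in this sample, and a series made up mostly of people with multiple sclerosis does not give a general adult prevalence.

Map adjacent unstained sections from all 30 donors, including the 12 negatives, and report the proportion positive by either method as the prevalence of detectable metal.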